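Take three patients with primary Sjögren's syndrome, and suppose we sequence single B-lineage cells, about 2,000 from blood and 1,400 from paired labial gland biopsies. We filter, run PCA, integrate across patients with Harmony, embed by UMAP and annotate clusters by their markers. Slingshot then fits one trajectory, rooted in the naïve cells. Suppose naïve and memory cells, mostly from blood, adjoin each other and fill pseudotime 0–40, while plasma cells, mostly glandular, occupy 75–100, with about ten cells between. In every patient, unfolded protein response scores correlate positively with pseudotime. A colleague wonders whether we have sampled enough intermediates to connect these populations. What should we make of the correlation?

The first question is what pseudotime measures here. Slingshot ordinarily joins the supplied clusters into a tree and fits curves through them, whether or not cells travel between them. Ten cells out of 3,400 give little support to a stretch covering 35% of the axis, and they could be doublets or poor-quality cells. Real intermediates may be brief or reside in unsampled lymphoid tissue, but either way the transition has barely been observed.

This matters because plasma cells run a strong XBP1-driven secretory programme that overlaps heavily with unfolded protein response gene sets. Placing them at one end and resting B cells at the other will produce a positive correlation even with no trend inside either group. That difference could explain the whole result, and it would recur in every patient, as it would in healthy donors.

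Cell type also largely coincides with tissue. The glandular environment and biopsy dissociation could raise stress scores, and integration across patients does not resolve this. Their contribution is probably smaller than that of plasma cell identity, although nothing here shows that these blood populations supply the glandular cells.

The colleague's doubt is therefore justified. The correlation indicates that mostly glandular plasma cells score higher than mostly circulating naïve and memory cells. It does not establish a gradual rise during differentiation or a feature specific to Sjögren's syndrome. It should be reported as a population difference per patient, with trends examined within each cell type and tissue. A claim of progression would need verified intermediates, ideally linked by shared receptor sequences.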